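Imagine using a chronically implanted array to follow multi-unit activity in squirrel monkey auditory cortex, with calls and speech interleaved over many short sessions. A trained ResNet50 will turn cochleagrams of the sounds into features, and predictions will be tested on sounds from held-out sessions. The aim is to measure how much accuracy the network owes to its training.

A score depends on preprocessing, architecture, learned parameters and readout. To isolate learning, hold the other three constant and return every parameter to its default initialization, loading no trained weights, biases or normalization statistics. Call the resulting score R, preferably averaged over seeds. With trained score T, the benefit is T − R.

Shuffling trained weights instead gives a score S, and

T − S = (T − R) + (R − S).

For this network and these monkey responses, the last term is positive, especially with calls, so shuffling overstates the benefit. Pooling sessions does not remove that bias. Its presence in other architectures is unsettled.

Why is S low? Large weights in new positions might saturate units and discard stimulus information. Alternatively, learned biases and normalization statistics might no longer match their inputs. Neither explanation is established, and measuring R − S cannot separate them. Full re-initialization avoids both, so the procedure is the same either way. Report T − R, together with a linear model fitted to a strong cochleagram.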